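# Comparing MscL pressure thresholds in cell-attached neuronal patches

When comparing mechanosensitive channel variants, it is usual to apply a few suction ramps, trust the first or average them, and expect a sensitizing mutation to lower the threshold of any current. With MscL in neurons, this can hide a real difference.

Cell-attached patches give two kinds of response. Partial responses are bursts of small currents. Full responses are larger, less noisy and close sharply on release. With suction up to 150 mmHg, wild type and the sensitized G22S mutant have nearly the same partial threshold, just under that limit, which could itself compress a difference. Their full thresholds separate clearly, with G22S opening at roughly 50 mmHg less suction.

Partial responses often come in the first cycles and give way to full ones, although the evidence for this sequence is anecdotal. Keeping later sweeps costs little, so do not discard them as drift.

Excised G22S patches open at about 70 mmHg, close to the full threshold and about half the partial one. The likely reason is that the cytoskeleton in intact cells resists stretch, so partial thresholds reflect the cell's mechanics more than the channel's sensitivity. Changes in patch geometry could also contribute, and separating the responses helps either way.

In both variants, action potentials accompany only partial currents, below about 50 pA. If your aim is to trigger firing, compare partial responses and spiking directly, because a lower full threshold need not mean easier firing.

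The effect holds for wild-type and G22S engineered *E. coli* MscL in cultured rat cortical neurons. Whether it extends to other mutants, channels or cells isn't established, so check those too.

## Procedure

1. Check your preparation first. Give a few patches per variant about ten identical ramps, and plot waveform and threshold by cycle.
2. Separate partial from full responses by waveform, and compare channel sensitivity on the full ones. This reveals a difference that partial responses miss, though you should expect fewer usable cells.
3. Cross-check the full threshold in excised patches. Expect agreement within about 10 mmHg for G22S. Agreement for wild type isn't established.
4. Classify responses blind to variant, use cells as replicates, and report patches that never give a full response.

## Choosing a protocol

If responses are full and stable from the start, the usual few ramps suffice. If thresholds keep sliding, match cycle numbers across variants and check excised patches. If the variants separate only in later, stable full responses, compare those, and try about ten standardized cycles per patch first, as an untested starting point.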